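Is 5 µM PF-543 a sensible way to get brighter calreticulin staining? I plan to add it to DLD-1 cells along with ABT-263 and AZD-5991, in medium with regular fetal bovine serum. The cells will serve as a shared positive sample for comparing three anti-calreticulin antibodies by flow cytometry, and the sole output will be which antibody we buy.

Most people would simply use a micromolar dose in their regular medium, and here that is right. Such doses enhance drug-induced calreticulin on DLD-1 cells in ordinary serum. They become a problem when someone wants to identify the responsible sphingosine kinase, because they inhibit both SphK1 and SphK2. That question calls for 100 nM in ordinary and delipidated serum, followed by knockdowns.

You are choosing an antibody, and the sample is equally useful whichever enzyme makes it bright. Treat with 5 µM for 20–24 hours, split the cells among the antibodies, and compare them as you normally would.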